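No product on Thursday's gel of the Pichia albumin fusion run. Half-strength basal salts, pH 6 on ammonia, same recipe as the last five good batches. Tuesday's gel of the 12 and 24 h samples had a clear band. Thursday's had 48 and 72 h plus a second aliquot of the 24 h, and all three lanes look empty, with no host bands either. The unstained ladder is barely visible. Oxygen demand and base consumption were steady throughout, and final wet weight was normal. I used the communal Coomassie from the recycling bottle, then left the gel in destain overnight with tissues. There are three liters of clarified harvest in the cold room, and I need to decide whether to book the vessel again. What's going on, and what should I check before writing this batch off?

This looks like a staining failure, and your batch is probably fine. The ladder is barely visible and the previously positive 24 h sample is blank, neither of which the later fermentation could explain. Exhausted recycled Coomassie is the likeliest culprit, compounded by overnight destaining with tissues soaking up the dye.

Hold off rebooking, and do these today:

- Restain the same gel in fresh Coomassie for an hour, then destain while watching it. Fixed protein should still be there.
- If the ladder stays faint, run a new gel with fresh buffer, stain and ladder. Load all three time points, the harvest itself, and 0.5, 1 and 2 µg of BSA to check staining and estimate titer.
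- For a quick indication, run a Bradford on the harvest against a medium blank, remembering that it also measures host protein.

If the full-length band appears, go ahead and purify. Steady oxygen demand and normal biomass show a healthy culture, but the product at 72 h remains unconfirmed until you have a readable gel. Only if the controls stain well and the harvest band is missing or degraded would I do an anti-albumin Western and book another run, with an earlier harvest.

Meanwhile, sterile filter the three liters, keep them cold and freeze a few aliquots. Freeze the bulk too if purification is more than a few days away.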